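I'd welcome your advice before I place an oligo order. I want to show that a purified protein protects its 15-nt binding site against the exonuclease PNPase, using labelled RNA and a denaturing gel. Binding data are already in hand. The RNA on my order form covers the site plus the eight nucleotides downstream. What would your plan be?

Add an RNA that ends 0–1 nt after the site. With a tail like yours, PNPase can degrade a short site despite binding, and trimming is the first thing to try. Laboratories don't all agree on the effect, so digest the two designs in parallel. Compare full-length survival with a lane containing protein but no enzyme, and require complete digestion in BSA and nonbinding RNA controls. Retain your original if it survives or leaves a protein-dependent fragment. If protection appears only after trimming, continue with the shorter RNA.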